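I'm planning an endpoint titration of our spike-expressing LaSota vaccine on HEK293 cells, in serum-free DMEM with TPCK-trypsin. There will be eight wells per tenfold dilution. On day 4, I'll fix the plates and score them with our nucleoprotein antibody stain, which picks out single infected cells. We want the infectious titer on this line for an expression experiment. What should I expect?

Most people would ask whether a lentogenic strain can spread in culture, but your trypsin provides for that.

The closer question is whether a positive requires something beyond infection, since tests with an added hurdle miss real events. A nuclease can cut efficiently near a fission yeast chromosome end and still fail a killing assay, because the cells rebuild the end. For your vaccine, the hurdle is normally visible damage. HEK293 may show only isolated rounding, so titers scored by morphology run low, and Vero in VP-SFM is preferred for that method.

Your scoring doesn't depend on damage, though. An infected cell makes nucleoprotein whether or not it rounds up. Expect stained wells to give way to unstained ones with dilution, with some positives in healthy-looking monolayers. Keep your HEK293 cells, count wells with specific staining as positive, and calculate the titer on that line as usual.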